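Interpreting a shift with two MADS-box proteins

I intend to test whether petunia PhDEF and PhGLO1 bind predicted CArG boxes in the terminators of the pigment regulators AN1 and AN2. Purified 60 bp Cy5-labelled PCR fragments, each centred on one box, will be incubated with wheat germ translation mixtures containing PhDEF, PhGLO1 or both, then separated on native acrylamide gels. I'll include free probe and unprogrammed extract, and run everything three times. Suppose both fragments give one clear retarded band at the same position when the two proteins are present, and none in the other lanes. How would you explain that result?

Let's work from the lanes. Unprogrammed extract gives no shift, so wheat germ proteins alone aren't responsible. Neither PhDEF nor PhGLO1 shifts the probe alone, but together they do. That fits how DEF and GLO proteins work, since they need to form a heterodimer to bind CArG boxes. Both probes are 60 bp, so the same dimer on either should migrate to the same position.

Could the pair simply stick to any Cy5-labelled DNA? We have no mutated probe, so we haven't formally excluded that. But stickiness would have to appear only when both proteins are present and be strong enough to survive electrophoresis, despite the modest protein yields and abundant competing nucleic acid in a translation mixture. It would also have to give one clean complex, whereas nonspecific binding more often gives smears, ladders or material in the wells. With a known CArG-binding pair and a box in each fragment, that is much the less likely explanation. Mutating the box, or comparing unlabelled wild-type and mutant competitors, would establish the exact site.

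We would explain the result as a PhDEF–PhGLO1 heterodimer binding directly to both the AN1 and AN2 terminator fragments in vitro, most likely at their predicted CArG boxes. The matching bands indicate the same kind of complex on equally sized DNA. This makes both genes plausible direct targets, while occupancy and regulation in petals would need evidence from the plant.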